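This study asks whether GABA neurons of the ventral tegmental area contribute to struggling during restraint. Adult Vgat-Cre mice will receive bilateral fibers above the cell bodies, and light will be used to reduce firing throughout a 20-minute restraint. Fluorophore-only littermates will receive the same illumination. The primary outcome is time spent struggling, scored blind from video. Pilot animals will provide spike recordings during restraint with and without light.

We will use eNpHR3.0 under continuous 532 nm light at about 10 mW, which can suppress these cells for 30 minutes. Despite its large currents, eArch3.0 can lose effect within one minute, favoring a false negative. Because evidence is limited and laboratories disagree, the pilot must confirm persistence, which brief pulses cannot do. Remaining activity (100 × light-on rate / light-off rate, both under restraint) will be binned in seconds through minute one, then in minutes. We will proceed if bins stay below 100% in Bonferroni-corrected one-sample tests, with similar early and late depth.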